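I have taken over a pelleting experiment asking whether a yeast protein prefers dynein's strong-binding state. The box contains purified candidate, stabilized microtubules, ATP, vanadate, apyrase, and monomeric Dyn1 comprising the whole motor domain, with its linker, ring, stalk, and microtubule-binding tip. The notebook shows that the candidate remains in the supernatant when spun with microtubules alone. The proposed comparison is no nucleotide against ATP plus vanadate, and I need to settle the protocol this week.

Dynein's grip on a microtubule is set by the alignment of its two stalk helices. That becomes a construct problem when the stalk is cut and fused to a carrier such as seryl-tRNA synthetase, because the junction then sets the alignment. Four residues can leave a supposed strong binder in the weak register.

My protein is the whole motor domain. Its stalk runs into its own ring, so there is no artificial junction, and nucleotide controls the state. The proposed comparison is right, and I will use the protein I have.

1. I will pre-spin both proteins to remove aggregates that would otherwise look like bound material.
2. I will split the motor preparation. One half gets apyrase to clear residual ATP and ADP for strong binding. The other gets ATP plus vanadate for weak binding. Salt and temperature will match.
3. I will pellet each with increasing polymerized tubulin T, kept in excess over motor, and fit fraction bound = Bmax × T/(Kd + T). Tighter binding without nucleotide will show that the preparation responds normally.
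4. I will fix the candidate and microtubule concentrations and titrate motor in both conditions. Each series will include tubes without motor and without microtubules. The candidate does not bind microtubules alone, so ordinary microtubules will do.
5. I will quantify pellets and supernatants, subtract background, and plot recruited candidate against microtubule-bound motor. Equal inputs would put less motor in the vanadate pellet, which could mimic a preference.
6. I will repeat the titrations and compare them where motor occupancy overlaps, checking that the bands lie within the stain's linear range.

If the nucleotide-free motor recruits more candidate at equal occupancy, I will report a preference for the strong state. If the curves coincide, I will report that this assay detects no preference.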